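Where does the error go when I tell a model something false? I've been reading about probing artery walls with a tiny cantilever. A model that assumes a sugary surface coat finds one even on bare cells, reporting a short coat on a stiff cell. Missing patches then pass for thinning.

Protein NMR has a counterpart. Fits usually make the signals of free and peptide-bound protein decay equally fast. When the bound signal really decays faster, the fit lowers the bound fraction, and binding looks too weak. So the error goes wherever I leave room for it, and the curves can still look fine.

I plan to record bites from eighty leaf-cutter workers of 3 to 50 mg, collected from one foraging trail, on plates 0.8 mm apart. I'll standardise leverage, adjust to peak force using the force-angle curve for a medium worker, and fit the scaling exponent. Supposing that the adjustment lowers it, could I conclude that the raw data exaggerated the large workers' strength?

I would be declaring that every ant shares the medium worker's best angle. That is my ever-present coat, my equal decay rate, and the exponent is what's left to give way. A drop could simply reflect credit awarded to small ants for a handicap they don't have. Unlike the artery sites, though, my ants probably vary continuously, so sorting them into two kinds won't do.

The optimum can move with size. In the one species with evidence, it seems to fall from roughly 65° to 50° as workers get bigger, leaving large ants worse placed despite their narrower gapes. Before concluding anything, I'll vary spacing within size classes, fit an optimum for each, and regress those angles on mass. I'll check that any trend survives dropping sparse classes, then recalculate the exponent with size-specific curves.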